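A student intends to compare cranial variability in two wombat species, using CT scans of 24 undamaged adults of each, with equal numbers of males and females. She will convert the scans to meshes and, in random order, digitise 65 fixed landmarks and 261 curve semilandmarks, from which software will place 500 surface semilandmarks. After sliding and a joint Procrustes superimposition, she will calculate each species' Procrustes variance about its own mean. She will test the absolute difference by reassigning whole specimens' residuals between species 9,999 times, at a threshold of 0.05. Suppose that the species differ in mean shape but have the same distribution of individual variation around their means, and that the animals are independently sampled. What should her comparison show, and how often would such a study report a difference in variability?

Let's imagine that she reports a difference in variability that isn't there, although the scans, digitising order and sample balance all looked fine. Where could it have come from?

We might first suspect the semilandmarks. Her 826 points give 2,478 coordinates, and many largely repeat their neighbours because their positions derive from the same landmarks. That would inflate significance if the test counted points as independent observations. But what do we actually shuffle? We move a whole animal's residuals, with every correlation among its points intact. The sample remains 48 independent animals, and the redundancy appears equally in the observed and permuted differences. Dense sampling gives broad surfaces more weight in the variance, but it does so for both species.

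Next we can ask whether the difference in mean shape leaks in. Taking residuals about each species' own mean removes it directly. Estimating those means and sliding towards a shared consensus make the residuals not quite exchangeable, so the test is approximate. For that to matter, we would need very small or unbalanced groups, or shapes so different that alignment treated them very differently. With 24 of each and two broadly similar wombat crania, the effect should be slight.

So we expect two similar Procrustes variances, differing only through sampling, and usually a non-significant test. About 5% of such studies, roughly one in twenty, would report a difference in variability by chance. Her plan is sound as it stands.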